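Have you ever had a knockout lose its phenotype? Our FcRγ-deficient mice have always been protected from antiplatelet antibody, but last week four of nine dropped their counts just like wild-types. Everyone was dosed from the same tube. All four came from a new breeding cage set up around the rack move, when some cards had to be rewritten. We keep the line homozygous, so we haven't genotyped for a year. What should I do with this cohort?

Keep the cohort, put the analysis on hold, and genotype all nine plus both parents from the new cage. Most likely a wrong mouse became a breeder when the cards were rewritten. One working Fcer1g allele is enough to restore platelet clearance, and the shared tube and clustering by cage argue strongly against a dosing problem.

Take fresh ear punches and test for both wild-type and knockout alleles, with known wild-type, heterozygous, knockout and water controls. Testing only for the knockout allele would pass a heterozygote. Mixed wild-type and knockout DNA will do as the heterozygous control.

- If the four are heterozygous, one parent is probably wild-type or heterozygous. Retire that pair and trace all its offspring.
- If they are wild-type, the whole pair or the weaned litter was probably swapped. Look for your missing knockouts under someone else's card.
- If they type as knockouts, confirm that the protein is absent, then repeat the counts with a smear to exclude clots or clumping. A real fall would suggest Fc-independent clearance, particularly with anti-GPIbα antibodies, though that would hardly explain the cage pattern.

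For a same-day answer, stain blood monocytes for CD64 or FcγRIV alongside known controls, as normal expression of both needs the γ chain. Avoid relying on 2.4G2, which also detects the FcγRIIB that knockouts retain.

If the five protected mice are confirmed knockouts, their data stand. Exclude any mismatches on genotype, report why, and don't move them into the wild-type group, since their background is uncertain. Top up with verified knockouts and concurrent controls, using fresh animals because these may now respond to the injected antibody.

Meanwhile, pause breeding and transfers from that cage, check other pairs set up during the move, and flag any experiments that used their pups. Rebuild from genotyped knockouts, or reorder if the pedigree is unclear. From now on, genotype and ear-mark every breeder at pairing, so that identity never rests on the card alone.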